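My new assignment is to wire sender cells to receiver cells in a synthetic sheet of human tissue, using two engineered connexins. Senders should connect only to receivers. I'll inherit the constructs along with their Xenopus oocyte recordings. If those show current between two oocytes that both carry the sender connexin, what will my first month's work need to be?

I'll start by retesting, since redesign might be wasted effort. Self-coupling seen in oocytes can be undetectable in mammalian cells, though the record amounts to one variant.

I need sender-with-sender docking scores in HEK293FT cells at several doses, reaching beyond the sheet's intended expression. Wild-type and partner positives, incompatible negatives and visible membrane localization will make a low score meaningful. I'll confirm it by patching Cx43/Cx45 knockout pairs.

If senders still couple together at the expression I need, I'll redesign. Otherwise I'll build the sheet within that tested range.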